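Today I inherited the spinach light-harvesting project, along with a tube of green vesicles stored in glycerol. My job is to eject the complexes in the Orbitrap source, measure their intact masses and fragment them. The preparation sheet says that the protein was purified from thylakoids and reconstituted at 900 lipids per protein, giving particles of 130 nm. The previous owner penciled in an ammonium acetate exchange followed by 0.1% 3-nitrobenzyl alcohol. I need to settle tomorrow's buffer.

Is there any reason for me to keep the glycerol? I would want 5% if these were protein-dense vesicles taken straight from cells, where a few dozen lipids surround each protein, mild supercharging should be enough, and clumping threatens a long spray. But the sheet says 900. Reconstitution has removed the native crowding and left plenty of lipid to strip away, so the stronger agent fits this sample. I will follow the penciled plan: exchange out the glycerol, add 0.1% 3-nitrobenzyl alcohol, and take a survey spectrum before selecting precursors.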